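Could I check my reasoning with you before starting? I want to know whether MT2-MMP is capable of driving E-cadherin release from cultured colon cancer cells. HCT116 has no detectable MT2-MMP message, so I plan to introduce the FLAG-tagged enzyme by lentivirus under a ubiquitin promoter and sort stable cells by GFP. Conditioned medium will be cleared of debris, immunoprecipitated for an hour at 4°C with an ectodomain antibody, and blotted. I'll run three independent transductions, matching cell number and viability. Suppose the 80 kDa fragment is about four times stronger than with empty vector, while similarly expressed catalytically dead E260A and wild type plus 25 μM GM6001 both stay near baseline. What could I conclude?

I'll follow an E-cadherin molecule through this. It sits on a cell that recovered from transduction and sorting many divisions ago, and it now shares the membrane with plenty of MT2-MMP. My first worry is that it meets the protease far more often than it would at natural expression levels. That could produce cleavage that normally never happens, which would matter if you were claiming a physiological role. But you are asking whether the enzyme is capable of driving release, and forced expression tests that fairly. The similarly expressed E260A carries the same tag and protein burden, so its baseline result argues against simple crowding or stress.

Could the molecule instead be leaving a dying cell? Apoptotic cells do shed E-cadherin, but a fourfold rise would need a substantial difference in death, and you have matched viability and cell number. Clearing removes debris, and the 80 kDa size indicates a cleaved ectodomain, since the intact protein runs near 120 kDa.

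Once released, the fragment accumulates in the medium and then spends an hour in the cold with antibody. Could it be made or lost during that wait? The cells and most of their membrane-bound enzyme are gone, and proteolysis is slow at 4°C, so I expect little change. The blot should reflect what happened in culture.

I would conclude that MT2-MMP can drive E-cadherin ectodomain release from HCT116 cells, by about fourfold under these conditions, and that this requires its catalytic activity. E260A ties the effect to the enzyme's own active site, and GM6001 supports that. Whether it cuts E-cadherin directly or acts through another sheddase, and whether it does so at native levels, remain separate questions. Your plan answers the one you asked.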